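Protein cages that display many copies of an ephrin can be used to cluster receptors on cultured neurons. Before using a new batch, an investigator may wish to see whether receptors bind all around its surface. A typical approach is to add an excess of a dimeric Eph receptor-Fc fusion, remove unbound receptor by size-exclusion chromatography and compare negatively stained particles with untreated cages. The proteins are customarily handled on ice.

Cold handling can defeat such an experiment. A multivalent particle and a bivalent receptor may precipitate together, leaving only free receptor after centrifugation. For BAFF 60-mer and atacicept, this reverses at room temperature. Whether ephrin cages behave alike is unknown, so first chill and rewarm a small portion.

If it clouds and then clears, the precipitation becomes a purification step. Mix about 2.5 receptor dimers per ligand subunit in 20 mM HEPES pH 8.2, 130 mM NaCl. After an hour on ice, centrifuge briefly at 4°C and retain the pellet, checking the supernatant for remaining cages. Redissolve the pellet in the same buffer at room temperature, and maintain that temperature through clarification, chromatography and fraction storage. Verify both components in the early peak by SDS-PAGE, then stain at about 20 µg/ml with 2% uranyl formate. Comparison with bare cages distinguishes coated particles from aggregates, which elution position cannot do.

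Dilution, a larger receptor excess and monovalent binders are best reserved for mixtures that warming fails to clear.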